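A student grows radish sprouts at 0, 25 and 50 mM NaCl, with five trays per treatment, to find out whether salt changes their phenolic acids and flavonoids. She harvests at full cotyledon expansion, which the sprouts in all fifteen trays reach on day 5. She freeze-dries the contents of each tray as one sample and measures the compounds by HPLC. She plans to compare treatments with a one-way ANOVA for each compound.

**1. When can one combined sample per tray give a misleading answer?**

It can mislead when seed germinates unevenly and the sample contains sprouts that became ready about a week apart. Despite their matching stage, early and late sprouts can differ in phenolics more than salt treatments do, and they can respond differently to salt. If salt also increases the proportion of late sprouts, the tray's concentration can move without either group changing. Such groups need separate samples and their own factor in the analysis.

**2. Does that apply to these radishes?**

No, it does not. Every tray, salted or not, was ready on day 5. There are no early and late groups to separate, and all the sprouts had the same length of exposure.

**3. How should she proceed?**

She should follow her plan. Each tray supplies one value per compound, giving five independent replicates per treatment. She can run the ANOVA, check the residuals and report differences from the control with confidence intervals. Dividing the harvest would only add extractions.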